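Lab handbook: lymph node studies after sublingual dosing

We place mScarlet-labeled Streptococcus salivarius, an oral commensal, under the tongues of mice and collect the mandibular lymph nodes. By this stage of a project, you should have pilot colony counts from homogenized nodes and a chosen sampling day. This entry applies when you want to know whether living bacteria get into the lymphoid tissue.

Colony counts cannot settle this. Bacteria on the capsule and in attached lymphatics can contribute hundreds to a thousand colonies. That range rests on thin evidence, so measure the distribution for our strain.

1. Reserve separate mice or matched nodes for plating and imaging, because one node cannot serve both. Leave the capsule and adjacent tissue on imaging samples so that peripheral bacteria can be counted.

2. Keep imaging nodes at 4°C for 24 hours in 4% paraformaldehyde, then 24 hours in 30% sucrose, to preserve structure. Freeze in embedding medium.

3. Plan sampling from the pilot count, N. Imaging a fraction f gives about N × f sightings. The chance of none is exp(−N × f) for randomly scattered cells, and higher for clustered ones. Cut 10 µm longitudinal sections at several depths, using the whole node if bacteria are sparse.

4. Stain with B220, CD3 and DAPI to reveal B-cell zones, T-cell zones and nuclei. Avoid colors that overlap mScarlet.

5. Tile entire sections, margins included, at about 40×, since selected fields distort the distribution. Place every intact bacterium in one category: surrounding tissue, capsule or subcapsular sinus, B-cell zone or T-cell zone. Report each animal's counts and the fraction in the two zones. This step decides the answer.

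6. Examine tissue from mice given nonfluorescent bacteria to exclude background. Check colonies grown without selection for fluorescence, because reporter loss hides cells. An antibacterial antibody can confirm identity but also labels debris.

7. Read the images together with the plates, because fluorescence does not prove that a cell is alive. Growth plus bacteria in the zones supports live delivery. Growth with only peripheral bacteria shows drainage without demonstrated entry.

8. Restrict conclusions to the day sampled, as bacteria can relocate. If you add CD11c staining, treat association with dendritic cells as suggesting carriage without proving it.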